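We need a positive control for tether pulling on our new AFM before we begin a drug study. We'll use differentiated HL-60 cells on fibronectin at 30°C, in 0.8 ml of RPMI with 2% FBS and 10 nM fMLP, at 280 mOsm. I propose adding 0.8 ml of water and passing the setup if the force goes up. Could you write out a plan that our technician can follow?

A tether force reading arises when the cantilever sticks to the membrane and draws out a thin tube. When the tube breaks, the force drops by a step whose size depends on apparent membrane tension. A positive control must therefore raise that tension, and your proposed dilution may not.

In adherent, stimulated HL-60 cells, 140 mOsm leaves polarity intact and force not detectably higher, so you could fail a working instrument. At 70 mOsm, polarity is lost and force rises by roughly half. Not every laboratory sees the same dose response, so have your technician run both.

1. Incubate the calibrated cantilever in 2.5 mg/ml concanavalin A for an hour.
2. Prepare dishes for 140 mOsm, 70 mOsm and an isotonic addition. Put 10 nM fMLP in every diluent.
3. Take baselines. Approach at 1 µm/s, hold contact at 100 pN for 5–10 seconds, withdraw 10 µm at 10 µm/s, and wait. Accept only single tethers that break within 15 seconds.
4. Add 0.8 ml of water for 140 mOsm or 2.4 ml for 70 mOsm, making sure that the dish has room. These amounts come from V(C₀/C − 1), for starting volume V, starting osmolarity C₀ and target C.
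5. Pull from the same cells straight away and again after five minutes. Compare each cell's change in force with the changes in the isotonic dish.
6. Calculate apparent tension from force F as T = F²/(8π²B), taking bending rigidity B as constant at 2.7 × 10⁻¹⁹ J. Half again as much force is about twice the tension.

If neither dose raises force, check the assay and try a 40% radial stretch on fibronectin-coated PDMS. If 140 mOsm raises it, adopt that. If only 70 does, try the range between them and make the mildest effective dose your standard positive control.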